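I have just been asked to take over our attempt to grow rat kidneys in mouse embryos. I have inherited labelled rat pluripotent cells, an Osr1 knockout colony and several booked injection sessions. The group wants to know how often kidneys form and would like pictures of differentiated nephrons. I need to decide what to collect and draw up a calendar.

Above all, I must dissect at E13.5. Kidneys should appear only once the tail is about 30–40% rat, and those embryos are unlikely to get past E14.5. Waiting for better anatomy could leave me with nothing but failures.

I will note survival, host genotype and kidney number, and book the cytometer for tails that day. A pooled rescue rate would largely reflect how well the cells engrafted, so I need kidney number plotted against tail chimerism within each genotype. The expected cutoff is only loosely established. I will bracket mine using the lowest rescued null and the highest unrescued one, then give rescued nulls over live null chimeras on either side. If all my nulls fall short of 30–40% and lack kidneys, I will call the result inconclusive.

The pictures can come from explants stained for WT1, PAX2 and LTL after five to seven days on filters in DMEM with 10% serum. I will also save kidneys for species-specific RT-qPCR, since fluorescence alone could hide mouse cells.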